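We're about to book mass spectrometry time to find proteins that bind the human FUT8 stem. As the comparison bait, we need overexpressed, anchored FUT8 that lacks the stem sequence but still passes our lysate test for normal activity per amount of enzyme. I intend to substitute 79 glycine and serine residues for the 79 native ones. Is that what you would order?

Order a 44-residue glycine-serine linker too. It preserves FUT8 activity, whereas 79 residues roughly halves it and would falsely suggest that your bait cannot be made. A minimal linker almost eliminates activity.

Assay both beside wild type, normalizing to total enzyme including clipped forms. The 44-residue protein is less abundant and partly remains in the endoplasmic reticulum, so equalize bait amounts and check whether location explains any differing partners. Take the best performer into the pull-downs, and plan on that being the 44.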